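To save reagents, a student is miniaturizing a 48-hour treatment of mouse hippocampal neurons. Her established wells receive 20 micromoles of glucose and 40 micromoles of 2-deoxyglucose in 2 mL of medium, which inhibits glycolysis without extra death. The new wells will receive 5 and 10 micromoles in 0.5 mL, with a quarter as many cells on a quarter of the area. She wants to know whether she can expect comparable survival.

Simple competition gives flux as v = Vmax × G / (Km + G + Km × D/Ki), where G and D are glucose and inhibitor concentrations, and Km and Ki are their half-saturation constants. Dividing through by G gives v = Vmax / (1 + Km/G + (Km/Ki) × D/G). Dilution at constant D/G therefore lowers flux, which may explain why diluted mixtures kill more neurons.

Here, however, G = 5/0.5 = 10 mM and D = 10/0.5 = 20 mM, exactly as before. Medium per cell is also unchanged, so glucose runs down no sooner. She can expect comparable survival and proceed with her usual controls.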